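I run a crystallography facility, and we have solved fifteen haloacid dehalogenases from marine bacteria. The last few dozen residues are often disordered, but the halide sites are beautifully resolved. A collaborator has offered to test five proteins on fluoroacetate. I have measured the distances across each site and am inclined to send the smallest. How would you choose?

I would choose from the complete sequences, including the residues missing from your density. The C-terminal tail helps decide whether these enzymes defluorinate. Pocket tightness is unreliable in simulations, so don't assume crystal distances do better. Picking a branch of the family tree fails too.

Align your proteins with experimentally established defluorinators and nondefluorinators, one-hot encode the varying positions, and fit a random forest to those references. If it predicts withheld sequence clusters well, send four dissimilar high scorers and one low scorer. Evidence for this ranking is still limited, and your collaborator's assays will help check it.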